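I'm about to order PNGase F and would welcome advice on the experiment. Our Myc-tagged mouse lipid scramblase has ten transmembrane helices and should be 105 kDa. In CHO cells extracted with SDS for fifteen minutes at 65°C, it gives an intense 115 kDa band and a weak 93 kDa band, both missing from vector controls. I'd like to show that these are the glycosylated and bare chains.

Compare extractions before you digest anything. Your conditions can turn most of a multipass protein into a distinct aggregate around 25% above the monomer. That aggregate may carry glycans and shift with PNGase F, seemingly confirming your labels. The 93 kDa band could itself be glycosylated, as these proteins often run fast.

Freeze-thaw cells with protease inhibitors and spin at 100,000 g for 30 minutes at 4°C. Give the pellet an overnight extraction at 4°C in buffered saline, inhibitors and 1% dodecyl maltoside. Spin again, add reducing SDS buffer to the supernatant, and keep it at room temperature overnight. Blot it beside your usual extract of the same cells.

If 115 kDa dominates only after harsh preparation, while 93 kDa weakens, it is probably aggregate. Check that it increases in mild extract kept at 37°C for 0 to 2.5 hours. If handling makes no difference, a real modification remains possible.

Then use PNGase F and Endo H on mild extract denatured at 37°C, including an enzyme-free tube. Finally, probe both termini to check that your candidate monomer is intact.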